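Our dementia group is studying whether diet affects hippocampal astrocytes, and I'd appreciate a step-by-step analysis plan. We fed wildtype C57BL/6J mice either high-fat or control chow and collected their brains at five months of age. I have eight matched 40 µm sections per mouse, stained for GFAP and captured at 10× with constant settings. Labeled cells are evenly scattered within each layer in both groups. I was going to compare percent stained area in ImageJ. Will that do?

Yes, percent area suits this experiment. It becomes hard to interpret when focal lesions such as amyloid plaques concentrate GFAP in clusters while other astrocytes lose it. Even then, laboratories differ on whether the total is misleading, and you would check by measuring clusters alongside it. Your animals are young wildtypes, which have no plaques, and their staining is evenly distributed within layers. You can use the ordinary analysis.

1. Have a colleague rename the files so that you are blind to diet.
2. Confirm the spatial calibration, and convert every image to 8-bit using the same scaling.
3. Trace the hippocampus and any subregions you have chosen in advance, such as the dentate gyrus and CA. Leave out folds and tears, and save the outlines in the ROI Manager.
4. Choose a threshold on several coded images. It should capture cell bodies and processes with little background. Apply that value to the full set.
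5. Lay the masks over the original images to verify that they match the staining.
6. Record the area of each outline and the GFAP-positive area inside it.
7. Combine the eight sections to give one value per mouse and region: coverage (%) = 100 × Σ positive area / Σ region area.
8. Compare diets using those animal values. Account for litter and shared cages, and correct for multiple comparisons if you test several regions.
9. Repeat the measurement with slightly higher and lower thresholds to make sure the conclusion holds.

Show every mouse on the plot, and give the difference between diets with its confidence interval. If coverage is higher on the high-fat diet, you can read it in the usual way, as an increase in GFAP-positive area consistent with diffuse astrogliosis.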